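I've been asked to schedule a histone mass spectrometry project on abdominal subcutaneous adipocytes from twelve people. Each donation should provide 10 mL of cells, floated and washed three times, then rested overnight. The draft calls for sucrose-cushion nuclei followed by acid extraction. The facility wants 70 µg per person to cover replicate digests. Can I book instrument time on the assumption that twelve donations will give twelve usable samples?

Stromal cells contributing their own histones would be the usual concern, but repeated flotation and washing should remove most of them.

My calendar really depends on a purification placed ahead of the extraction, with a fixed amount of starting material. Every such stage loses some product. It earns its place only by removing something that later stages can't, and otherwise it just pushes samples toward the minimum.

Here that stage is nuclear isolation, meant to clear fat and cytoplasm. But oil floats off after acidification anyway, most nonbasic proteins precipitate in acid, and a cell that is over 95% fat probably has little cytoplasmic protein to start with. The cost isn't something I could deduce: adipocyte nuclei can yield just a third to a half as much protein as whole cells, and erratically. The reason is unknown, and the figure rests on one nuclear protocol. If ours behaves similarly, I'd get about 25–70 µg each, miss the booking, and recruit replacements for perfectly adequate donors.

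So I'll drop the nuclear isolation. I'll drain the cells, add 0.33 M sulfuric acid, trying one packed-cell volume, and give five Dounce strokes immediately. After 10 minutes at 250 × g, I'll remove the oil and resuspend the pellet in its own aqueous supernatant. Then come 2 hours of rotation and an hour at 100,000 × g, both at 4°C, and precipitation of the supernatant with 25% trichloroacetic acid. That should provide 80–140 µg, roughly 60–70% histone. I'll schedule twelve direct extractions and confirm the booking once the first clears 70 µg.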